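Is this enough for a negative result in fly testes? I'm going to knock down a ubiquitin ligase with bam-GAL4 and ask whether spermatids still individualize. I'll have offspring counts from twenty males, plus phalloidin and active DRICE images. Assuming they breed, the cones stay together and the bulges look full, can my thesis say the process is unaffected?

No, that would support only "the males are fertile and their cones look normal." A line can pass all your checks with only around half its cysts normal. Just one mutant is known to do this, so nobody can give you the odds for your ligase. Perhaps the good cysts supply enough sperm. Whatever the reason, don't count on offspring numbers to settle it.

For the stronger claim, take knockdown and matched control testes to the electron microscope, at least two or three of each. Young spermatids share cytoplasm anyway, so restrict yourself to centrally placed cysts whose mitochondrial derivatives have differentiated. Apply the same rule to the control, since a healthy cyst cut ahead of its cones can look like a failure.

First ask whether each of the 64 spermatids has its own membrane. Then make a separate count of leftover cytoplasm, which can persist inside a complete membrane.

A clear excess of either problem means your thesis reports a defect. With no such excess, present the counts and say you found no large defect.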